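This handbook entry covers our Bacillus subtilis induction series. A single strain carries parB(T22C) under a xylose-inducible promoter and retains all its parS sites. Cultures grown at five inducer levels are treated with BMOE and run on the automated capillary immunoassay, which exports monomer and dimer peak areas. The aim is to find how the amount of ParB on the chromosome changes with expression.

The usual approach takes dimer peak area as loaded ParB, but T22C reports only a currently closed N-terminal gate. Much of the ParB in partition complexes apparently has an open gate, presumably because CTP hydrolysis outpaces closure. Expect a barely detectable dimer even with every parS site present. A more sensitive instrument still measures conformation.

1. Keep hydrolysis-proficient ParB. E78Q and E111Q give strong dimers, but they close largely without parS and alter occupancy.
2. Perform anti-ParB ChIP-qPCR at each inducer level, because it measures DNA association directly. Tags can reduce enrichment.
3. Calculate recovery relative to input at each parS, its flanks and a distant locus. Include an equally induced strain lacking parS to establish background.
4. For totals, sum background-subtracted ChIP-seq signal across each whole enriched region, ideally with a spike-in. Peak height confuses amount with spreading. Report relative occupancy.
5. Image the fraction of fluorescent ParB in foci as an independent check, remembering that a fraction can fall while the bound amount rises.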